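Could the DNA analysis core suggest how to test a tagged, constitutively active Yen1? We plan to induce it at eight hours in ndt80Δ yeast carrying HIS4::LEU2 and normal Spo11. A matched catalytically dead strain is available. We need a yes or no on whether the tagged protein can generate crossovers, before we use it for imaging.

Your cells will still be recombining during induction, which can make an untreated control misleading: an added enzyme may take material that would otherwise have fed the background. In this arrest, breaks continue, and Yen1 probably cuts young intermediates bound to become noncrossovers. Its noncrossovers are then undercounted, making it look crossover-specific.

That matters if you want a product ratio, or need to know which intermediates were cut. You are asking only whether the protein can make crossovers, and extra crossovers from either young or old intermediates answer that.

An ordinary split culture will do. Sample each strain at eight hours, give half 4 µM β-estradiol and half vehicle, and collect through twelve hours. We will digest with XhoI and NgoMIV and measure crossovers as a percentage of lane signal. A clear rise over vehicle, absent from the dead-enzyme strain, is your yes.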